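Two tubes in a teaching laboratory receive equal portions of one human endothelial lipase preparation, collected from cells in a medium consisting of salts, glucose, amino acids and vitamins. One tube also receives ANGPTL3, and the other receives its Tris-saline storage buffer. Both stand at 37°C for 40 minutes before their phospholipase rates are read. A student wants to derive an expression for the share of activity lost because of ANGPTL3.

Start by taking each blank-subtracted rate as proportional to the active enzyme remaining. With initial activity A and first-order decay constant k, the control rate after time t is C = A × exp(−kt).

Let the test tube have its own background decay constant, k′, and let f be the fraction of activity that ANGPTL3 spares. Its rate is T = A × f × exp(−k′t). Dividing gives T/C = f × exp(−(k′ − k)t).

The simple ratio therefore equals f only when background decay is the same in both tubes. Heparin in just one tube can break that condition. At 1 U/ml and 37°C, it can raise the decay constant by roughly two thirds while also preventing ANGPTL3 from acting. The ratio would then suggest inhibition where none occurred, and a control incubated with heparin would be required.

Here, neither the medium nor the storage buffer includes heparin, and the tubes share their preparation and temperature. Thus k′ = k, the exponential term equals one, and the familiar expression holds: inhibition = 1 − T/C.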